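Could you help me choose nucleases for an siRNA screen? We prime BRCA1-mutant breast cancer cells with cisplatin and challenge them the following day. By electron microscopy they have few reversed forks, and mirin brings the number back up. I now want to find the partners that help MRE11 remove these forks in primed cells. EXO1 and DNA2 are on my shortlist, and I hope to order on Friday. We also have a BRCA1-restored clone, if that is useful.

Hold the order until you know that primed cells have degradation to screen for. Priming can increase PRIMPOL repriming, leaving gaps where forks would otherwise have reversed. Mirin makes those gaps less detectable and may steer forks back into reversal. Your rescue could therefore occur with nothing being removed.

1. Start with fibers from primed and unprimed mutant cells, each with and without mirin, plus untreated controls. Give IdU for 20 minutes, followed by CldU with cisplatin for 60 minutes. Measure the IdU segment of two-color tracts. Unprimed, challenged cells should lose about 30% of its length unless mirin is present, which shows that the assay works.

2. Thaw the restored clone, because it provides your best view of formation. Compare challenge alone with priming plus challenge in both lines by microscopy, leaving mirin out. Where BRCA1 protects the regressed arms, a decline implies that fewer were made. Expect weaker adaptation there, and replicate enough to resolve a relative drop of around a third.

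3. Count internal daughter-arm gaps on all grids, ignoring junction gaps, and verify them by S1 shortening of fibers. Rescore your existing images too. If mirin lowered the gapped fraction, it did more than shield regressed arms.

4. Knock down PRIMPOL in primed mutant cells and look for degradation to return. Overexpress it in the restored clone and look for more gaps with less reversal.

Go ahead with the screen if primed cells have shortened tracts that mirin rescues along with reversal. If tracts are intact, gaps rise, and the restored clone reverses less, turn the project toward repriming, because your hits would be hard to interpret as degradation partners.

Keep either conclusion modest. Intact fibers exclude only extensive resection, few lines have been examined, and mirin may limit gap enlargement without actually redirecting forks.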